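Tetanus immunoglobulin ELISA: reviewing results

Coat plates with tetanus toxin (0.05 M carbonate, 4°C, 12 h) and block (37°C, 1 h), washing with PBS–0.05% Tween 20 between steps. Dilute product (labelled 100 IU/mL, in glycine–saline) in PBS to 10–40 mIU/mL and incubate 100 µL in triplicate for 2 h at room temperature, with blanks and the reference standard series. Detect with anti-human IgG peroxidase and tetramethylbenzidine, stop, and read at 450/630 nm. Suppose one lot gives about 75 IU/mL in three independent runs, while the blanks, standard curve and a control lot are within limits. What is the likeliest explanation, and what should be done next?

The likeliest explanation is that the lot really contains about 75 IU/mL of anti-tetanus IgG, roughly 25% below its label. Quarantine it and open an out-of-specification investigation against the approved potency limits.

Agreement across three independent runs makes a random pipetting or plate error unlikely, while acceptable blanks, standards and a control lot show that the assay is working. Excipient interference would require enough formulation to reach the wells, but the product is diluted 2,500- to 10,000-fold. Even glycine at roughly 0.3 M would fall to about 0.1 mM or less, far too little to alter the pH of PBS or disturb antibody binding. The saline is essentially the same as the diluent.

Complete the routine laboratory record review and report all three results. Then examine the bulk potency, formulation and filling records, and the storage history. Total protein and size-exclusion chromatography can help distinguish overdilution from aggregation or fragmentation. If the lot is below its approved limit, reject it and assess any units already distributed.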